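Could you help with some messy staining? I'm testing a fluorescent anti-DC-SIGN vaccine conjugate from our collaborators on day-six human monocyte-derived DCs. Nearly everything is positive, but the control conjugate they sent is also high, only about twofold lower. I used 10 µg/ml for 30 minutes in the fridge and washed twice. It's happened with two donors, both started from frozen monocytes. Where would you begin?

I'd begin with a titration in the presence of Fc block. Monocyte-derived DCs carry plenty of Fc receptors, especially CD32, and 10 µg/ml is probably well above saturation. Nearly all should be DC-SIGN positive by day six, so the high control is the thing to fix.

1. Excess conjugate and Fc binding are the likeliest causes. Block for 15 minutes with human Fc block or 10% heat-inactivated human AB serum, and leave it in. Run both conjugates in threefold steps from 10 to about 0.03 µg/ml for 30 minutes on ice, keeping an unblocked pair for comparison. Wash three times and choose the concentration with the best separation in median fluorescence.

2. The cargo or dye may be binding. Suspect this if the control stays high despite blocking. Ask your collaborators what the cargo and control are and whether dye and cargo loading are matched. Hydrophobic peptides and heavy labelling add stickiness, while glycosylated antigens can bind lectins. Oligos, and possibly some minimal T-cell epitopes, can bind DCs themselves even in the cold. If the labelled antibodies without cargo behave well, preincubate for 15 minutes with free peptide (15 µM) or a non-stimulatory phosphorothioate oligo (5 µM), as appropriate, and see whether the control falls. If the peptide competes, ask about a longer peptide or genetic antigen fusion. Otherwise, request lower loading or a more hydrophilic linker.

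3. Dead cells and autofluorescence may be inflating the background. Include a viability dye, gate on singlets and run unstained cells. These DCs are quite autofluorescent, especially in the green channels, so if unstained cells are nearly as bright as the control, a far-red label will help.

4. The conjugates may have aggregated in transit. Spin both at about 15,000 g for 10 minutes in the cold and stain with the supernatant. Soluble aggregates will survive this, so ask for an SEC trace too.

In the same run, stain a separate tube with a commercial anti-DC-SIGN. If that is dim, check your IL-4 and differentiation, although frozen monocytes normally work well.

The most decisive control is preblocking with a 20- to 50-fold excess of the unlabelled parent antibody. Whatever signal disappears is DC-SIGN specific. If none does, and the commercial stain is bright, check whether cargo binding is masking it, then ask for a fresh batch before using more donors.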